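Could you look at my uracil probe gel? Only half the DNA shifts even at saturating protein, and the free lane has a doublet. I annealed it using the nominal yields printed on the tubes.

My best bet from your description is that the strands weren't equimolar, leaving excess labeled single strand. That would explain both the doublet and the unshifted DNA, and nominal yields can easily be that far off. Check whether one band of the doublet disappears with protein while the other stays put, then run the labeled strand alone alongside to identify the survivor.

Measure each strand by A260 using its own extinction coefficient, and reanneal with a 1.2-fold excess of the unlabeled strand. Use 1 to 10 µM DNA in 10 mM Tris pH 8, 50 mM NaCl and 1 mM EDTA, heat to 95 °C for three minutes, and cool over an hour or two. If you detect by staining, try several ratios around 1:1 and pick the cleanest.

If the doublet survives excess complement, suspect a hairpin or truncated oligo. Annealing at higher concentration favors duplex over hairpin, while a denaturing gel will reveal short products. Purifying the duplex from a 12% native gel is a good fallback. Should the uracil strand break only after exposure to protein, check for contaminating uracil glycosylase by adding its inhibitor, Ugi.

Remake the thymine control the same way before comparing affinities.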